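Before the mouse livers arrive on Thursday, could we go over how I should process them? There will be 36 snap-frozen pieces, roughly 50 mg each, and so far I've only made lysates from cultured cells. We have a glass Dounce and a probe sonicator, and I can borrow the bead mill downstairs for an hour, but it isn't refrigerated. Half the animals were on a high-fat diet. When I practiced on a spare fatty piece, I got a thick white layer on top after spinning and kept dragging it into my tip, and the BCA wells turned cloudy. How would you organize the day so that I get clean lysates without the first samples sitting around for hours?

I'd use the bead mill, in three batches of twelve. Short runs with chilling in between keep samples cold enough, and all 36 should fit into your hour. The white layer is fat, which is almost certainly what clouded your BCA.

By Wednesday, label the bead tubes and two sets of transfer tubes, and rehearse on spare fatty liver if any remains. Mix diet groups within each batch. On Thursday, chill the centrifuge and tube holders, and add protease inhibitors (plus phosphatase inhibitors if needed) to 40 mL of cold RIPA. Allow 750 µL per piece, with one 5 mm steel bead or several 2.8 mm ceramic beads, as the mill requires.

Keep the tissue on dry ice until its batch starts, since waiting does no harm while it's frozen. Drop it into buffer and immediately run two 20-second bursts at about 5 m/s, or two one-minute runs at 25 Hz on a TissueLyser, with a minute or two on ice between them. Leave each batch on ice for 20 to 30 minutes while you mill the next. Ideally, have a colleague start the spins, though an hour on ice is fine for most proteins.

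Spin at 16,000 g for 15 minutes at 4 °C. While the fat is cold and firm, pass a gel-loading tip down the wall beneath it and take only 400 to 500 µL from the middle. Wipe the tip, transfer to a clean tube, spin for another 10 minutes and transfer again. Sacrificing volume is what gets you clean lysate, and the fattiest samples may need a third spin. Sonicate briefly only if they are stringy.

Freeze aliquots at −80 °C, keeping a small one for the BCA, which can wait until Friday. Dilute it 1:10 to 1:20. If wells still cloud, include 2% SDS in both samples and standards. Should the mill fall through, Dounce six at a time, leaving the rest frozen.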